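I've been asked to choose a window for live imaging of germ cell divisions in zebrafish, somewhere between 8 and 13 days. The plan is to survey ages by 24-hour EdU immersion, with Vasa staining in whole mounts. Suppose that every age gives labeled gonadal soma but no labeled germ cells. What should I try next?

The obvious suspect would be dead click reagent, but labeled soma would exclude that. What bothers me is that cells must accept a tracer before I can see them divide, and any added condition like that can conceal real activity. Virologists undercount a mild vaccine virus when their cells get infected without looking damaged.

So blank germ cells might make me discard a good imaging window. Larval germ cells can indeed multiply without EdU labeling, perhaps from poor incorporation. Other labs' findings are mixed, so I need my own check, and a higher dose would itself need validating.

I'll stain for phospho-histone H3 with tyramide, alongside Vasa, at 8, 10 and 12 days. Counting nucleus-wide signal should give ample positives, around half at day 10, though that isn't a division rate. I'll also count germ cells through day 14, and image where a high index precedes rising numbers.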